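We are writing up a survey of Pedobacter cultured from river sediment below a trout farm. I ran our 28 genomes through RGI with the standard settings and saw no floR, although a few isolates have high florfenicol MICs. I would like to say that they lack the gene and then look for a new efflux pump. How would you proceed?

First establish whether floR is really missing. Your run shows only that nothing passed its bitscore cutoff. A handful of substitutions can put an intact copy in RGI's Loose category, which standard settings suppress.

Repeat all 28 runs with `--include_loose`. Expect many irrelevant matches, and sift protein homolog hits in every category for at least 80% identity, 80–120% of reference length and alignment across most of the protein. Those numbers are not validated, so see whether your sorted identities show a natural gap. Look closely wherever `Best_Hit_Bitscore` almost reaches `Pass_Bitscore`.

Next, run ResFinder on the whole set without discarding imperfect matches. An intact gene supported by both searches counts as present, while a disagreement needs direct alignment. Check flanking mobility genes and GC content for signs of acquisition.

Then see whether any carriers are your high-MIC isolates. Search annotations and accessory genes for pumps where resistance remains unexplained, and present them as candidates, since sequence alone cannot prove function. If floR still does not appear, write "not detected" and give your versions and thresholds.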